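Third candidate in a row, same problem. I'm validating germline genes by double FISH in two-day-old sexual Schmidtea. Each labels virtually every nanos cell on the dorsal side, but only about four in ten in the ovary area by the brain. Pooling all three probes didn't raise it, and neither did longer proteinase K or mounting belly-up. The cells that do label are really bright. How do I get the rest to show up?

There may be nothing more to show: the other six in ten probably aren't germ cells. In new hatchlings, over half the nanos cells beside the brain lack piwi-1 and are probably somatic, possibly neurons, while dorsal nanos cells are essentially all germline. Three probes miss the same cells while their neighbors label brightly, which argues against a detection problem.

Run nanos with your germline pool in a second color and piwi-1 in a third. Score single confocal sections with DAPI, checking that neoblasts at that depth stain clearly. The missed cells should lack piwi-1. Any that have it suggest a different germ cell state or a progenitor. Don't substitute klf4, which misses nearly half the female germ cells at this age. To test for neurons, pair nanos with pooled pc2 and synapsin in siblings.

Confirm the signal with a nonoverlapping nanos probe to exclude cross-hybridization. Keep all three candidates and score them against nanos and piwi-1 double positives, counting the rest separately, since your genes may mark germline more specifically than nanos does.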